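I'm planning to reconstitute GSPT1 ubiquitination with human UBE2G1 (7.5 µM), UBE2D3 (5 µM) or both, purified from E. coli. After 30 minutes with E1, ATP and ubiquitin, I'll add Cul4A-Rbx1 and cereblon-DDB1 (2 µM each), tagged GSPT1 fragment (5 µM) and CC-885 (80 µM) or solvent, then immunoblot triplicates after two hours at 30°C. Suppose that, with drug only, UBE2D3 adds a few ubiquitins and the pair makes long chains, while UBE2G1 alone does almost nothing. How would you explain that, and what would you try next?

I read this pattern by separating two chemical jobs: attaching the first ubiquitin to a substrate lysine, and attaching later ones to ubiquitin itself. UBE2D3 is a promiscuous enzyme suited to the first, while UBE2G1 favours Lys48 of an acceptor ubiquitin. The drug requirement fits CC-885 recruiting GSPT1 to cereblon.

Could bacterial expression have left UBE2G1 defective? These are small, soluble enzymes that generally fold well in E. coli and need no modification for their core chemistry. More tellingly, the same UBE2G1 preparation produces long chains when UBE2D3 is present. A folding defect would have to abolish initiation selectively while sparing extension, which is far less likely than ordinary specialisation.

I also consider whether the pair simply supplies more E2, at 12.5 µM against 5 µM. But adding an almost inactive enzyme would hardly turn a few ubiquitins into long chains by simple addition, and a concentration-matched UBE2D3 reaction would check this easily.

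My explanation is that UBE2D3 primes drug-recruited GSPT1 and UBE2G1 extends those ubiquitins into chains, probably linked through Lys48. Next I would prime GSPT1 with UBE2D3, repurify it free of that enzyme, and add UBE2G1 with fresh E1, ATP, ubiquitin, ligase and drug. It should extend primed substrate while barely touching unmodified substrate. K48R ubiquitin should preserve priming but prevent the long chains, as should catalytically dead UBE2G1. In cells, I would then test whether UBE2G1 loss slows CC-885-induced GSPT1 degradation, with rescue by the active enzyme.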